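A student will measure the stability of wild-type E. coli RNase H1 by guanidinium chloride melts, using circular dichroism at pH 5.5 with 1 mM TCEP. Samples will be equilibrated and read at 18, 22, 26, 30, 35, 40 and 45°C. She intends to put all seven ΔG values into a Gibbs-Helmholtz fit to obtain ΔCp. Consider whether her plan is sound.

**1. When does fitting every temperature cause trouble for this enzyme?**

It does so when the data extend below 15°C. There the wild type's apparent two-state ΔG stays level instead of declining, an effect that needs C63 and survives reducing agent. Such points flatten the fitted curve and reduce ΔCp.

**2. Can that affect her result?**

No. Her protein carries C63, but her lowest temperature is 18°C, so none of her measurements comes from the affected region. She has no cold values to set aside and no second fit to report.

**3. Suppose ΔG barely changes between neighboring temperatures near maximum stability, and the residuals scatter without pattern. What should she do?**

She should keep those values, because any normal stability curve is flat at the top. Removing them would discard information about where the curve turns. She should fit all seven to ΔG(T) = ΔHm(1 − T/Tm) − ΔCp[(Tm − T) + T ln(T/Tm)], with temperatures in kelvin and ΔHm the enthalpy at the melting temperature Tm, and report ΔCp with its uncertainty.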